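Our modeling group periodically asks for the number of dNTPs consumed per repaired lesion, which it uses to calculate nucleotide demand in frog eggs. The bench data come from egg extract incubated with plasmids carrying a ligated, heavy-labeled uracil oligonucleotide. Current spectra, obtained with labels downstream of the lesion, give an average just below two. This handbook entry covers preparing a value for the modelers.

1. Supercoil half of each cleaned preparation with gyrase and ATP for about three hours at 37°C, and mock-treat the rest. Ligated circles are relaxed, which suppresses long patches in egg extract and could understate demand by half or more.

2. Phenol-extract, precipitate, and inspect both on intercalator-free agarose. Ethidium gels establish closure but resolve topology poorly.

3. Include upstream-labeled substrates and several downstream sequences. Replacement on the 5′ side also consumes dNTPs, and lower GC content can extend synthesis.

4. Repair both forms to completion at two extract concentrations, because concentration can shift the distribution. Avoid pre-incision, which favors single-nucleotide patches.

5. Divide each product's peak height by the product total. For each flank, sum fraction × flanking nucleotides replaced. Add both means, plus one for the lesion, to estimate dNTPs per repair. Complete label loss makes this a lower bound.

6. Multiply by the lesion count and supply a separate demand for each topology, stating the conditions. The supporting evidence is sparse, and neither form is proven to represent chromatin, so the modelers should test both.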